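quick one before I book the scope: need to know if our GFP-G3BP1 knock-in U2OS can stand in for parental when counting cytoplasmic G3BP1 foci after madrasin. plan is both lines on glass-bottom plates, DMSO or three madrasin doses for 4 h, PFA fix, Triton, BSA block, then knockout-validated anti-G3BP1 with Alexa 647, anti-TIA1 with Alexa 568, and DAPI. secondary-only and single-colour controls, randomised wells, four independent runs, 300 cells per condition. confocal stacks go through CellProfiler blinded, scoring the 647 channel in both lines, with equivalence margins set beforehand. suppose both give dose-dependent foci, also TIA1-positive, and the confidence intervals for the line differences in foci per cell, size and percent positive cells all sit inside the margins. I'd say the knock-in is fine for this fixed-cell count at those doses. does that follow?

My first question is whether the same thing gets counted in both lines. G3BP1 moves from the diffuse cytoplasmic pool into foci, is fixed in place, binds antibody and appears in the 647 channel. Because you score that channel in both, you avoid comparing GFP brightness with antibody staining. Any untagged G3BP1 from an unedited allele, or fusion protein that has lost its GFP, should still be counted.

The tag could alter expression, condensation or access to the epitope. Those are real possibilities, but if they mattered here they should shift the number of foci, their size or the percentage of positive cells, which are exactly what you compare. PFA and Triton could lose some soluble protein or alter small foci, but both lines get the same treatment, and your claim concerns the count after that treatment. GFP is spectrally far from Alexa 647, and the single-colour controls cover leakage from Alexa 568. Knockout validation and the secondary-only control make nonspecific spots unlikely.

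I also wonder whether madrasin, which perturbs splicing and transcription, might produce something other than conventional stress granules. TIA1 overlap supports a granule-like identity without proving it, but you only claim to count cytoplasmic G3BP1 foci. Toxicity could detach the most affected cells before imaging, although a hidden difference between lines would have to leave all three measures matched among the remaining cells across the doses, which seems unlikely. Agreement could also be empty if neither line responded or both were saturated, but dose dependence argues against that. Finally, intervals inside preset margins are positive evidence of equivalence, with the four runs as the independent units.

Yes, I think it follows, and I would book the scope and go ahead as planned. I'm fairly confident that, with those results, there is little risk in using the knock-in for this antibody-based, fixed-cell count at those doses after four hours. The tag might still affect live dynamics or recovery, but your conclusion depends on neither.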